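About fifty micrometres a second: that is how fast a calcium wave spreads among cultured neurons when you bring a pipette up and seal it onto one. The trigger is mechanical, and neighbours that respond fire more readily for several minutes. Record straight away, and you will call them more excitable than they naturally are.

What carries over to other fields is that cells begin responding when we begin handling them, well before we press record. So let's make a prediction.

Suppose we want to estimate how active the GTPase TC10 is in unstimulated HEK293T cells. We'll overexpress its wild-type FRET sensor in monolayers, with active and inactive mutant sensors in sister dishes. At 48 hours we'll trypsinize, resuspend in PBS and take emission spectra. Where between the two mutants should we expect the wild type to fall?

I said unstimulated, but we will just have stripped these cells from their surface. Like the pipette, that is a stimulus, and a signalling switch can follow it quickly. The neurons can't tell you which way it moves, so I will. It goes down. Expect a reading near the inactive mutant, tempting you to conclude that the sensor is normally off. In attached cells, it is almost fully on. Whether lost adhesion or another effect of trypsin is responsible remains unresolved.

The electrophysiologist can wait ten minutes for recovery. We can't count on that, since our cells would still be detached. Measure them on their growth surface, with identically prepared mutants. Subtract the inactive mutant's ratio from the wild type's, and divide by the gap between the mutants. Expect nearly one. That high attached signal is where you should test inactivating GAPs, and the low trypsinized signal is where you should test activating GEFs.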